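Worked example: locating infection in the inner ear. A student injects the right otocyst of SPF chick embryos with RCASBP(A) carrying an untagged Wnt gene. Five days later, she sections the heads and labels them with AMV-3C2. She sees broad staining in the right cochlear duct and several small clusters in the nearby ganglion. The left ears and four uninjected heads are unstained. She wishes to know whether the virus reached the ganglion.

The notable detail is that the only evidence of infection is an antibody to Gag. Endogenous proviruses commonly produce this protein in SPF embryos, sometimes in small, clone-like clusters. Because expression is local and varies within a flock, neither the left ears nor the uninjected heads exclude it. The student should test neighboring sections for the subgroup A envelope, which the endogenous subgroup E loci do not encode. She can use a locally validated A-specific antiserum or a subgroup-specific gp85 in situ probe. Ganglion clusters count as infected only if they carry that signal.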